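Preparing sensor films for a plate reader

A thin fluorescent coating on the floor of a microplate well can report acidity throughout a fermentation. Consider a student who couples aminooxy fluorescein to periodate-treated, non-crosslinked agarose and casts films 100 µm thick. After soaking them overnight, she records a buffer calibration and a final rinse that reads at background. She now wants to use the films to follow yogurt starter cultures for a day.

A blank rinse shows only that little dye escaped during that rinse. Even thin films need days of aqueous washing, and bulk agarose can retain free dye for weeks. Subsequent leakage could masquerade as a pH change.

The polymer should therefore be dissolved and recovered before coating. Working away from light with solvent-resistant filters, rinse each 150 mg (dry mass) with 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve it fully in 20 mL DMSO, then add acetone until precipitation ends. Collect the solid, rinse with 100 mL acetone and leave it overnight in another 200 mL. Filter, rinse with 50 mL water and 100 mL acetone, and air-dry for two days.

Because experience covers few dyes, confirm success by fluorescence recovery after photobleaching. Recast at 1.5% from boiling water and bleach several 10 µm spots on a confocal microscope. Watch each for 500 seconds and one for 1–2 hours. The intensity regained at the plateau, divided by the intensity bleached away, estimates the mobile fraction. It should be indistinguishable from zero, while a water-washed control should recover. Purify again if mobile dye remains.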